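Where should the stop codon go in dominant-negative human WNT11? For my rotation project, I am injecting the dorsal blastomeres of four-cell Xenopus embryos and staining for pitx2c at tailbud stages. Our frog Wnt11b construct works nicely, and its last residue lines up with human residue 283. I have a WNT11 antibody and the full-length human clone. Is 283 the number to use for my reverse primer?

Make stops after both 271 and 283, plus neighbors if affordable, and compare them directly. Expect 271 to do better: 283 keeps the conserved cysteine but accumulates poorly. The equivalent trim weakens frog Wnt11b, so endpoints do not reliably transfer, and few have been tested, so 271 may not be optimal.

Add no terminal residues. Inject matched mRNA doses alongside full-length WNT11 and your frog construct. Check that your antibody recognizes every human version, then compare loading-corrected bands. Pick the truncation with near wild-type abundance and the most pitx2c-negative embryos. Count bilateral staining separately, because it points to excess activity.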